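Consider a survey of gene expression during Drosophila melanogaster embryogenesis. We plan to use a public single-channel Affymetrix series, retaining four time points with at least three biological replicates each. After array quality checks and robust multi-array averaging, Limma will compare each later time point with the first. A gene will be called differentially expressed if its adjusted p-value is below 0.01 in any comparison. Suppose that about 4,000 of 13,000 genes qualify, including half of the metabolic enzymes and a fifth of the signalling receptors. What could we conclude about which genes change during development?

I start with what a probe measures: fluorescence from its intended transcript, plus nonspecific hybridisation and optical background. An absent transcript still gives a signal, and robust multi-array averaging still assigns it a value. A gene that is never expressed, one that is constant, and one that changes below the background can therefore all look flat.

How much could that hide? As a rough illustration, if residual background is 100 units, a fourfold rise from 10 to 40 reads as 110 to 140, only about 1.3-fold. That could easily miss an adjusted threshold of 0.01 with three replicates, whereas a rise from 1,000 to 4,000 would be obvious. Many metabolic enzymes are abundant, while receptors are often scarce, so the loss falls unevenly on the very classes being compared.

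Assuming these are whole embryos, I also expect dilution. A receptor switching on in a few cells contributes little to total RNA, and one moving between tissues may leave the total unchanged. If both classes truly changed equally often, these effects could plausibly still give a half versus a fifth.

I would conclude that about 4,000 genes change detectably in relative abundance across these stages, probably an undercount biased towards abundant transcripts. I could not conclude that the remainder are constant, or that receptors are less developmentally regulated than enzymes. I would compare the classes at matched intensity among genes clearly above background, label the rest as undetermined, and check weakly expressed receptors by deep RNA sequencing, qPCR or in situ hybridisation.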